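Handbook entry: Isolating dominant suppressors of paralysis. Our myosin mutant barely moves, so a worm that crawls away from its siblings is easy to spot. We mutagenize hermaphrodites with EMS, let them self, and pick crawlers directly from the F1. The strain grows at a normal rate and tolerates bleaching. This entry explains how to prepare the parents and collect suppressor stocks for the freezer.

Standard protocols treat late L4s or young adults, but EMS lesions may become mutations only several divisions later, inside the embryo. That yields apparently mosaic crawlers that fail to transmit.

1. Synchronize parents, to exclude older animals. Adults are clearly worse, while the L4 penalty is less certain.
2. Treat at L2, about 16–24 hours after feeding arrested L1s at 20°C, so mutations become fixed in the parental germline.
3. Use many plates and keep one line from each, because sibling clusters occur, although they are usually small.
4. Score each crawler's F2, because appearance cannot establish inheritance.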